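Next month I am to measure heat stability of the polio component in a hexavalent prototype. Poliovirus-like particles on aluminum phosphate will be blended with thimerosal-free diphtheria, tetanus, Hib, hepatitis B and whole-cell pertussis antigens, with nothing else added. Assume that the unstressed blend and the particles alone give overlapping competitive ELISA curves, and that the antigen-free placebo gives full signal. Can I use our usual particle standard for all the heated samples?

These curves arise when vaccine captures antibody and the remainder binds a coated plate, so lower signal means more antigen. Sharing a standard becomes risky when thimerosal comes along, because at 0.005% it lowers the maximum and alters the slope even without heating. My ingredients contain none, including the pertussis component, and the unstressed curves overlap with placebo signal intact. I'll therefore use the usual standard, fix its plateaus and slope for the heated samples, and report percent remaining as 100 × standard EC50/sample EC50.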